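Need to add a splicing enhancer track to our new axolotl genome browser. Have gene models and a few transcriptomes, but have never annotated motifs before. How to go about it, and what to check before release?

Scan your exons with a published hexamer set and label the track "predicted exonic splicing enhancers". I'd use the 238 human RESCUE-ESE hexamers, with the stricter INT3 set as an optional second track. Deriving axolotl motifs is worthwhile only if splicing becomes a research project.

First, align your transcriptomes and flag exons with supported junctions. Extract exon sequences in transcript orientation with bedtools getfasta -s, then find all exact matches, including overlapping ones, using Biostrings or a short Python script. Convert hits to genomic coordinates, remove duplicates from shared exons, and publish a stranded bigBed with motif names. A bigWig of density helps when zoomed out.

Axolotl chromosomes are large enough to break some tools, so test your longest sequence through to the browser first. Use CSI indexes for alignments, and raise the aligner's maximum intron length to at least a megabase.

Before release, re-extract sequences from the final coordinates and confirm that every hit matches its motif, which catches strand and off-by-one errors. Inspect a few genes on each strand, and check that nearly all introns have canonical ends. Expect higher density in exons than in introns, and usually some enrichment near junctions against composition-matched controls.

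On the track page, give the assembly, annotation and motif versions, and explain that hexamers often match by chance and these are unvalidated in axolotl.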